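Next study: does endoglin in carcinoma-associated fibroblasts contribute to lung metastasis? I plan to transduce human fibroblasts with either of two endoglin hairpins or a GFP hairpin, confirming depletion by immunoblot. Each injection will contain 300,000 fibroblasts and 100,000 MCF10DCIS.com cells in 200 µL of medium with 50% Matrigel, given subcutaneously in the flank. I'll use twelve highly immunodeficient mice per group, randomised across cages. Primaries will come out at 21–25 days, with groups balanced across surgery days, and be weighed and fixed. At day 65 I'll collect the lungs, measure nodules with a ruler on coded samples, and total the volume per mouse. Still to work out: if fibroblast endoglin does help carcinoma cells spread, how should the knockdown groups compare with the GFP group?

Both knockdown groups should have a lower total lung nodule volume per mouse than the GFP group, probably with fewer nodules and more mice free of visible disease. Agreement between the two hairpins would argue against an off-target effect.

The fibroblasts act mainly within the primary tumour, so if their endoglin helps carcinoma cells invade and enter vessels, depletion should reduce seeding before excision. The interval to day 65 then lets those seeds grow to a measurable size.

Smaller primaries could also shed fewer cells, but that explanation requires the knockdown tumours actually to be smaller, and I will have every tumour's weight, with surgery days balanced across groups. Similar weights with reduced lung burden would support an effect on spread. If the weights differ, including them as a covariate will show whether the reduction persists at comparable size.

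I will compare each hairpin with GFP using the mouse as the unit and a rank-based test, since burdens will be skewed and include zeros, and plot primary weights alongside.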